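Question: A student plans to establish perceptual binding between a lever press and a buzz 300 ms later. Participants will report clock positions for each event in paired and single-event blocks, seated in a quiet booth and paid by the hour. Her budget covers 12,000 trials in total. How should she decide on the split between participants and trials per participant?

Model answer: An ordinary power calculation targets an average, which treats all trials as alike. If they are not, averaging flattens whatever is distinctive about each sort. Similarly, an antibody that detects two phosphorylated forms of a protein can miss a large conversion between them, and repeating the blot will not separate them.

Her trials may include a few reports of the unrequested event. These shift both means inward by about their frequency times the delay, so 3% yields 9 ms. Many brief sessions could make that shift highly significant while leaving too little data per person to explain it.

Because baseline-corrected means cannot show that a shift is perceptual, she should first find how many trials distinguish the explanations. She should simulate individuals at 300 ms under a null model, a false-report mixture and causal-inference models, trying several session lengths. She should fit every model to each simulated person, treating AIC differences under about 2.5 as ties, and choose a length that reliably recovers the generating model and error rate. The budget then sets the number of participants, each of whom gets that same model comparison.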